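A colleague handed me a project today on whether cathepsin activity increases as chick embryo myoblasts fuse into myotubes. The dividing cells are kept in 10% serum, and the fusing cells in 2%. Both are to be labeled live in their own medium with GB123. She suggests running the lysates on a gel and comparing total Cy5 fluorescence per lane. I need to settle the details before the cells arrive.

I will compare individual cathepsin bands and put an inactive amide control, GB125, beside each culture. Totals would mislead me because albumin can hold non-quenched Cy5 probe all the way through SDS-PAGE with no help from the warhead. Our two media contain different amounts of serum, so a change in carryover could masquerade as a change in activity.

For each stage, I need an hour in 50 µM JPM-OEt or 0.1% DMSO, then four hours in 1 µM GB123 or GB125, plus a dish without probe. On the full scan, I anticipate albumin at around 66 kDa with either compound, regardless of inhibitor. The bands worth measuring should lie around 24–35 kDa, fade with JPM-OEt and be absent with GB125. I will normalize each to protein loading.

Quenched GB119 would leave much less albumin signal, but I might lose cathepsin B, so it is my fallback. I have no reliable figure for how bright albumin will be, especially in 2% serum. My own amide lanes will have to tell me.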